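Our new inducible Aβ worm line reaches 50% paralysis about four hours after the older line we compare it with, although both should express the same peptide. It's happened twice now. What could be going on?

My best bet is that the new line makes less Aβ, since independently made transgenes differ in copy number and insertion site. I'd check these in order:

1. Compare Aβ by western blot at the same time after upshift, before paralysis begins. If levels differ, choose a better matched line.
2. Compare co-injection markers, because rol-6 rollers tend to paralyze later than lines with the same construct and a gut GFP marker. If your new line rolls and the old one has a green gut, suspect this first. Whenever markers differ, use a reference with the same marker.
3. Check the stage at upshift. If the new line grows more slowly, shift by stage instead of clock time.
4. Confirm that smg-1(ts) is homozygous, if that drives induction, and outcross both lines to the same parent.

Next time, run coded plates side by side and score every two hours. A stable offset is workable if each line has its own controls.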